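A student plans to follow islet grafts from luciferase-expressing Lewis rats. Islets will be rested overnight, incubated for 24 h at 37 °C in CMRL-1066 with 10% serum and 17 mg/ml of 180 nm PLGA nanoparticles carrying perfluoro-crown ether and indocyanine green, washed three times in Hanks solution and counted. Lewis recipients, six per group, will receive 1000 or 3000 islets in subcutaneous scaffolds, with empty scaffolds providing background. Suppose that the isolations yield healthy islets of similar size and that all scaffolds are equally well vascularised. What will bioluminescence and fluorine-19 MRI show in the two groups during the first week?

Bioluminescence reports living cells, whereas fluorine MRI reports retained label. Could loading damage the islets enough to alter the comparison? PLGA and the inert perfluorocarbon are generally well tolerated, exposure lasts one day in complete medium, and both groups are treated identically, so modest cell loss would preserve their ratio. Neither signal depends on insulin secretion.

With adequate MRI averaging, both methods should therefore locate both grafts, with roughly three times the background-corrected signal from 3000 islets as from 1000, and only background from empty scaffolds. Bioluminescence may fluctuate during engraftment and fluorine signal may decline gradually, but the larger grafts should stay brighter throughout the week.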